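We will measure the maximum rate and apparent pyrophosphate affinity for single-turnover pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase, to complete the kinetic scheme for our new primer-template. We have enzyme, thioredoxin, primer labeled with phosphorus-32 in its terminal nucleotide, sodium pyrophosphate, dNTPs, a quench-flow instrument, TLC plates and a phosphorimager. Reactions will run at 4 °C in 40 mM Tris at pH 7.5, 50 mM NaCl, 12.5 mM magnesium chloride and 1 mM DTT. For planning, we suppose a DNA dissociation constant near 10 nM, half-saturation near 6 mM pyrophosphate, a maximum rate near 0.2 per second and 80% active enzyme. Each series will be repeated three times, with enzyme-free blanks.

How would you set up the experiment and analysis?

Binding and timing look manageable. With 500 nM enzyme, excess thioredoxin and 50 nM DNA after mixing, about 97% of the DNA should be bound. The fastest half-life is around 3.5 seconds, and the terminal label means that further shortening of the primer adds no signal.

Released nucleotide, however, may not stay released. The polymerase strongly favors synthesis, so even tens of nanomolar labeled dNTP could be reincorporated at a rate that competes with such slow pyrophosphorolysis. That risks small amplitudes and observed rates containing both directions, which enzyme-free blanks would not reveal. An excess of the same dNTP, unlabeled, would make label loss effectively irreversible, provided it cannot also extend the original primer.

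The titration is the other weak point. Defining a plateau with half-saturation at 6 mM takes 20 mM pyrophosphate or more, which exceeds your magnesium. Depletion could bend the curve into false saturation, while adding magnesium encourages precipitation. I am confident about the depletion, but much less sure how quickly solid would form at 4 °C.

I would mix preformed complex with pH-adjusted pyrophosphate at about 0.5 to 20 mM final, including 10 µM unlabeled terminal dNTP in the pyrophosphate syringe after confirming from the sequence that it is not also the next nucleotide required. Supply magnesium from the enzyme syringe, raised to keep the calculated free concentration constant, and use only concentrations and times at which cold mock mixtures remain clear. Quench with excess EDTA over roughly five half-lives, separate dNTP from DNA by TLC, and fit each blank-corrected fraction released to an exponential. Fit those rates to a hyperbola for each of the three series. If precipitation stops you short of clear curvature, report the initial slope and lower limits for the maximum rate and half-saturation concentration.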